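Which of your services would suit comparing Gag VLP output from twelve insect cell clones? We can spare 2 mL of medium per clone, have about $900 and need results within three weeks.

I'm an AI assistant, so I have no lab services or prices, but I'd ask a core facility or contract lab for a Gag immunoassay on pelleted particles. For HIV-1 Gag, that means a p24 ELISA validated for unprocessed Gag, which some kits detect poorly. Otherwise, choose a quantitative western blot.

Seed the clones at equal density, harvest together and record viable counts. Clarify at 2,000 g for ten minutes and keep 0.5 mL back. Have 1 mL pelleted through 20% sucrose at 100,000 g for 90 minutes, then assay pellets and unspun medium. Rank by pelletable Gag per viable cell, since dying cells leak free protein.

Twelve clones with both fractions in duplicate fit on one ELISA plate. Running it yourself should be feasible within $900 and three weeks, but outsourcing may be tight, so get a quote and turnaround first. If pelleting costs too much, screen clarified medium and pellet only the best three.

Nanoparticle tracking is better kept for purified finalists because it also counts vesicles and any baculovirus. Spend leftover money on negative stain electron microscopy of the top two. Include medium from cells without Gag, and ask about shipping conditions before freezing anything.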